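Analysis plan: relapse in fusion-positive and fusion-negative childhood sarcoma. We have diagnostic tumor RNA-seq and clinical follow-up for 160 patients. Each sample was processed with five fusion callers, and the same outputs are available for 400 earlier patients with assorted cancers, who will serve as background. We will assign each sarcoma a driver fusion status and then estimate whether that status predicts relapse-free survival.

Fusion status will rest on caller agreement first and background frequency second. If any call counted toward background, one prolific caller could make a true driver appear ubiquitous, sending its carriers into the fusion-negative group and distorting the survival comparison.

We will harmonize gene symbols, match pairs regardless of order, and preserve each caller's evidence in both cohorts. Candidates will provisionally need three callers, with that threshold tuned on confirmed cases. Background frequency will be the fraction of earlier patients meeting the same threshold within one sample. Pairs above 10% will be excluded, provided this comfortably exceeds the commonest driver's prevalence. Where only one caller reports a pair frequently, we will discount its vote and review the remaining support.

We will also exclude likely read-throughs (same strand, under 200 kb apart) and require four reads from at least one caller. Known pathogenic pairs will bypass filtering with two callers and receive manual review with one.

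Because this frequency definition has had little direct validation, we will trace confirmed cases through it before locking the groups, disabling the bypass and omitting each patient from the background.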